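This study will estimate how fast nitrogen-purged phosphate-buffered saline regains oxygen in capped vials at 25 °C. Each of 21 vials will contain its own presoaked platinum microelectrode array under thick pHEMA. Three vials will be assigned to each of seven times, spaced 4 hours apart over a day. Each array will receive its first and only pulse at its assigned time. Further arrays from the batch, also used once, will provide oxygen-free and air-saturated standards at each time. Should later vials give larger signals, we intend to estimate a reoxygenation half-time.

Larger signals in later vials will be interpreted as higher oxygen. Arrays of this kind give a misleading rise when they are pulsed frequently: in air-saturated buffer, a day of readings every 2 minutes increases the signal by roughly two thirds. Repeated monitoring of slow trends is therefore done hourly. In this design, however, every value comes from an array's first pulse. Whether repeated pulsing alters the hydrogel or activates the platinum, an array read at 24 hours has had no more of it than one read at the start. The standard analysis applies.

1. Each reading will be the mean current over the last 5 seconds of a 20-second pulse at −0.5 V against Ag/AgCl. Because reduction currents are negative, we will work with their magnitudes.

2. Each magnitude, I, will be converted to percentage air saturation as C = 100 × (I − Z)/(A − Z), where Z and A are the mean magnitudes for the oxygen-free and air-saturated standards at that time.

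3. We will plot all 21 values against time, together with the mean of each group of three. Each vial will count as one independent observation.

4. We will fit C(t) = 100 − (100 − C₀) × exp(−kt) by nonlinear least squares. Here C₀ is the oxygen remaining after purging, t is time in hours, and k is the reoxygenation rate constant.

5. The half-time will be calculated as ln 2 divided by k. Its 95% confidence interval will come from applying the same conversion to the confidence limits of k.

All seven time points will enter the fit as measured. We will report the fitted curve and its half-time as the rate at which these capped vials let the buffer regain oxygen.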